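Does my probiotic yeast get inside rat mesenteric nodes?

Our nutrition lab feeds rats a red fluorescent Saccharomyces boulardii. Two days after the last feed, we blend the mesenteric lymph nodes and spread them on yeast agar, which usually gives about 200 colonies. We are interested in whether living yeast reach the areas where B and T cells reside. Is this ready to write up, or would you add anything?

**Best answer:** I would add a count of yeast by compartment across complete stained sections. Your blender also received the capsule and bits of lymphatic vessel, where drained organisms can stick despite careful cleaning. With bacteria, those sites can account for hundreds of colonies or even a thousand. That estimate has a narrow basis and may not transfer to yeast, but the anatomy is the same, and you can measure the effect as follows.

1. Use some rats for plating and others for imaging on the same day. Resist tidying the imaging nodes, since you need their outer tissue.
2. At 4°C, give them a day in 4% paraformaldehyde followed by a day in 30% sucrose. Embed, freeze and take 10 µm slices along the long axis at several levels.
3. Work out how much to image. With N organisms and a tissue fraction f, expect N × f sightings and an exp(−N × f) chance of a blank. For 200 yeast, examining 1% gives two sightings and about a 14% chance of none. Clumping worsens this, so consider cutting right through the nodes.
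4. Mark T cells with CD3, B cells with a rat-validated B220 antibody and nuclei with DAPI, leaving the red channel free.
5. Check for false signals in rats fed untagged yeast, and for reporter loss in colonies on nonselective agar. An anti-yeast antibody helps with identity but also labels fragments.
6. Scan everything at roughly 40×, especially the borders. Place each intact yeast in one of four bins: surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Give each rat's totals and the proportion in the last two bins.

Growth together with intact yeast in those zones supports live entry at your time point, although a glowing cell may be dead. Growth with yeast confined to the outskirts shows only that they arrived at the node.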